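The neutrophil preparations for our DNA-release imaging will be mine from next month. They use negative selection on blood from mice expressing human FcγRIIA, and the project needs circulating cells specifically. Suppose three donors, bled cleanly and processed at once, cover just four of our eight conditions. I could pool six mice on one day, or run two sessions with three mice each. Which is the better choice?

The usual answer is to pool more blood, but either schedule spends six mice without asking why each gives so little. Untreated donors of this strain can yield far fewer neutrophils than platelet-depleted ones. Perhaps the kit removes neutrophils stuck to platelets, or perhaps depletion puts more into circulation.

Little is known about how common those aggregates are, so I'll count Ly6G-positive cells and the fraction bearing CD41 on both sides of one selection. If recovery is poor and aggregates are scarce in the input, the kit and handling need attention.

If they're plentiful, I'll try roughly 2 µg/g of anti-GPIbα intravenously the day before bleeding, which is only a starting regimen. I'll need CD41 staining to confirm over 90% depletion, and I'll monitor for bleeding, shock and thrombosis. Isotype-treated donors will give me the comparison for yield per mL, activation and DNA release.

A doubling is possible and would let three mice cover everything. I'll check before booking either schedule, and adopt depletion only if it adds cells without changing activation or DNA release.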